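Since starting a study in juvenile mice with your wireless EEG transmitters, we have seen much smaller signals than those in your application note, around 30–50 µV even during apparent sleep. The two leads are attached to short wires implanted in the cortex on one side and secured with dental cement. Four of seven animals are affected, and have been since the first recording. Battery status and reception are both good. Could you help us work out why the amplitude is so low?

The most likely cause is that the two wires are seeing nearly the same signal. The transmitter records the difference between its leads, and sleep slow waves are very similar at nearby cortical sites, so much of the signal cancels. Small differences in tip depth or spacing could explain why three animals look fine, because the waves change polarity with depth. For the next implants, keep one electrode over frontal or parietal cortex and put the other over the cerebellum, about 1 to 2 mm behind lambda. Small screws or wires resting on the dura work well. A frontal and opposite parietal pair is a good alternative if the rear bone is too thin.

The next possibility is a partial short from fluid under the cement or bare lead joints touching. Insulate each joint separately and dry the skull thoroughly before cementing. Less likely is poor contact from cement on a tip, or tissue damage during insertion. Poor contact usually adds hum and movement artefacts, while damage is best avoided by staying above the dura.

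To tell these apart, compare wire spacing and depth across all seven animals, then compare spectra during sleep and waking. A small, clean signal that still changes with state fits cancellation, although a partial short can look similar. At the endpoint, check the tip positions and measure the resistance between the wires on the dried implant, with the transmitter disconnected. It should read open circuit.

Please also confirm that gain and filter settings match across animals, with the high-pass at 0.5 Hz or below. Mice younger than about two weeks naturally have smaller EEG, so check whether the affected four are the youngest.

Their recordings may still support sleep scoring, but should not be pooled for amplitude or absolute power. If moving the reference does not help, send us the ages, coordinates and a few minutes of raw data from a good and an affected animal so we can look for a transmitter fault.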